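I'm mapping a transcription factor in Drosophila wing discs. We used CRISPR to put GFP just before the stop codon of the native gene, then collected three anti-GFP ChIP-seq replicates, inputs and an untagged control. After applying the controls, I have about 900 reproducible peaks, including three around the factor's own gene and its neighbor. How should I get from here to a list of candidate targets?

Annotate the whole set, including those three peaks. Calls around a factor's own gene would need setting aside if it were expressed from an added BAC or fosmid missing from the control, because the extra copies can inflate background across the cloned region. Your GFP sits in the native gene, so both strains have the same dose of that DNA.

Apply the same quality thresholds everywhere, look for a motif around the summits, and assign peaks to nearby genes. The factor and its neighbor are candidates on the same terms as any others.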